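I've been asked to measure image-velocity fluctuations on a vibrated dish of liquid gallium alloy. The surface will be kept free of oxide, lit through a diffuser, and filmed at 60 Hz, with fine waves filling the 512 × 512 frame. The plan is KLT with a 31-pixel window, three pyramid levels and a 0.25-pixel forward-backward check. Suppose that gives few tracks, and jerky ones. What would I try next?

My instinct would be a smaller window, since less of the surface would bend inside it. But what would distinguish that patch from any other? This is a field of lookalike shapes, none of them permanent. Reducing the context in such a field should make mistaken identity easier, and a coarse search offers more distant shapes to choose from. That is probably what makes tracks jump on rippling water.

Here the shapes are reflections from waves, without even an oxide fleck to hold on to. I don't know that metal will behave like water, but it would explain jerky tracks, and I'd be attributing the excess variance to the vibration. Scarce tracks could come from the check itself, because a changing reflection can hardly be retraced to a quarter of a pixel.

So I'll go bigger: 129 × 129 pixels, one pyramid level, and about 8 pixels of forward-backward allowance. It will run slowly and average out the finest motion, which I should tell the group.

Those numbers are rough even for water. I'll take one short clip through widths of 31, 65 and 129, watch the tracks on the movie, and log lone velocity spikes and the fraction of tracks completed. If the diagnosis holds, spikes should thin out as the window grows. I'll stay at 129 unless something smaller does as well, and restore a second level only if the real waves outrun the tracker.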